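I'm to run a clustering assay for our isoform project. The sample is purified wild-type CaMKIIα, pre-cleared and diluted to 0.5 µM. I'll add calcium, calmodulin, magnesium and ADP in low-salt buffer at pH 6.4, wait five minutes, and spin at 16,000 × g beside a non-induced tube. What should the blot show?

One customary setting will decide the answer, which can make a weaker responder seem entirely negative. An antibody that identifies a receptor variant on donor cells can barely stain engineered cells carrying that variant, probably because they display less receptor.

That trap needs a target less responsive than the one the setting was established on. CaMKIIβ qualifies: its clusters, probably smaller or looser, largely escape 16,000 × g and call for 100,000 × g. But my sample is α, the very protein this spin suits.

I therefore expect clearly more kinase in the induced pellet, with the control mostly soluble. I'll spin both at 16,000 × g as planned and report each pellet as a fraction of pellet plus supernatant.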